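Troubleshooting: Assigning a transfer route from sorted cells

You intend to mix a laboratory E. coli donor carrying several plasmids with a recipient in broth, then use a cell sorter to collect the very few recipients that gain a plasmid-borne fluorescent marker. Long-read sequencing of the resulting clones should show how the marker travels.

The usual approach is to sequence more clones from one recipient, but another strain could yield a different main product. This is known for one Salmonella donor on plates. Broth is uncertain and labs report differing results, so check your setup. Divide each independent donor culture among several recipients, sort them separately, and label every assembly by strain and culture. If structures group by culture, add independent matings. If they group by recipient, keep several and report each separately. Even when all match, assign the route only for the strains tested.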